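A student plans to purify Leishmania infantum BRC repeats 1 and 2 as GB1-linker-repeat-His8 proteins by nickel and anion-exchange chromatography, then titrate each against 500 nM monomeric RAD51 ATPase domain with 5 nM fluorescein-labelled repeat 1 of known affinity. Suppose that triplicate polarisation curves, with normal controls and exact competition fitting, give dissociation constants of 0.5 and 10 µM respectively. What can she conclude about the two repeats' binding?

Polarisation responds to how fast the fluorescein tumbles, so what I am really reading is the fraction of labelled repeat 1 bound to RAD51. A competitor lowers the signal by occupying the site the probe needs. If repeat 2 did not bind at all, its curve would stay flat at the bound value. Could something else produce a fall? Protease contamination could release the dye, but that is unlikely after two columns and would cause drift with time. Viscosity or scattering at high protein concentration would tend to raise polarisation, and normal controls with well-fitted curves argue against much interference.

Next I wonder whether GB1 distorts the affinities. It is a small, soluble domain, separated from the repeat by a linker and identical in both constructs. To erase the difference, it would have to favour one repeat twentyfold over the other. A shift of roughly twofold from the free peptide is conceivable, but nothing here suggests such a large, selective effect. She can also compare the repeat 1 fusion with the known affinity of the labelled peptide.

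Could repeat 2 look weak because its flexible peptide was clipped during expression? About 95% would have to be inactive to explain the gap. Since His8 follows the repeat, nickel selects molecules that retain the C-terminus, and anion exchange purifies them further, so that is implausible.

Finally, 500 nM RAD51 is comparable to the tighter dissociation constant, so free competitor differs from added competitor. That would distort a comparison of raw IC50 values, but exact competition fitting with a known probe affinity accounts for it.

She can conclude that both repeats bind the RAD51 ATPase domain and compete with repeat 1, most simply at the same or an overlapping site. Repeat 1 binds about twentyfold more tightly, 0.5 versus 10 µM, which corresponds to roughly 1.8 kcal/mol at room temperature under these assay conditions.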